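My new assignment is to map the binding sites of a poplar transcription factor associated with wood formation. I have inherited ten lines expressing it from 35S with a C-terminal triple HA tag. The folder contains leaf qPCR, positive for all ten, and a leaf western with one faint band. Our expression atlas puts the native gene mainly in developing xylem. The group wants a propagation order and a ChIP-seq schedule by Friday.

ChIP needs tagged protein in the tissue I crosslink, and this folder doesn't tell me which trees have it there. Leaves might degrade the factor while xylem accumulates it. If I propagate only the faintly positive line, I could be abandoning my best material.

So the schedule starts with a pilot western. I'll scrape developing xylem from spare clones and run it beside leaves, including both tissues from untransformed trees and transfected protoplasts as a detection control. Native expression is only a lead until that blot confirms it. Next I'll compare all ten lines at matched age in the successful tissue.

Where RNA comes without protein, I'll treat that line's leaf protoplasts with 50 µM MG132 or DMSO, sampling at zero, two and four hours. Signal confined to MG132 would point to the proteasome. Harsher extraction wouldn't retrieve protein that was gone before picking.

I also need a comparison with an untagged construct, since HA could weaken activity. Friday's order will keep all ten alive, with bulk propagation and sequencing waiting on these checks.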